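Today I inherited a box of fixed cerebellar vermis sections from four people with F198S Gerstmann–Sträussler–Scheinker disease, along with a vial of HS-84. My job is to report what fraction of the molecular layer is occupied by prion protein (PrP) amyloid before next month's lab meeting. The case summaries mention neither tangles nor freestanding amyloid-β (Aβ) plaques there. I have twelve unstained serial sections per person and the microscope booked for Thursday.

My first impulse is to count everything HS-84 lights up, but that assumes it binds these cores. In F198S cerebellum it can miss them entirely and label material around them instead, probably Aβ. The summaries don't reassure me, because Aβ can surround a PrP core without forming plaques of its own. Cores are only about 30 µm wide, so I could easily mistake a bright surround for a well-stained plaque.

I'll spend four consecutive sections per person on thioflavin S, HS-84, mid-region PrP and Aβ. The dye slides get no formic acid. Tissue known to take up HS-84 goes in the same rack, so I can recognise a failed run.

Most importantly, I'll mark thioflavin-positive, PrP-positive cores before opening the HS-84 images, then score centres and rims separately. Unless HS-84 reproduces those cores, I'll measure with thioflavin S, exclude Aβ rims and report 100 × confirmed core area / sampled molecular layer area.

The rim's identity is only inferred from matching patterns, so I'll reserve a section for Aβ double labelling.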